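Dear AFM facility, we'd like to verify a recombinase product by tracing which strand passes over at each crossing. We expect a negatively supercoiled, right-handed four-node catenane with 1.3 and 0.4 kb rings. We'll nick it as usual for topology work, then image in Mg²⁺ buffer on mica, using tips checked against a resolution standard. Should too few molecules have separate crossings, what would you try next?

A blunt tip is the customary suspect, but your resolution check excludes it.

We would revisit the step meant to simplify the molecule. Relieving one stress helps only if that stress causes the crowding. When the surface already suppresses its coils, it may be doing useful work by resisting another deformation.

Here the mica removes most plectonemes anyway, and negative supercoiling probably keeps the link from folding the large ring into a positive loop. Nicking would then cost you readable molecules.

Try the unnicked product, still with Mg²⁺, because this catenane lies open more often when supercoiled and clusters more when nicked. Switching to Ni²⁺ would retain more writhe. We'll scan at 0.5–1 nm per pixel and trace molecules with separated crossings and contour lengths within about 7% of expectation. At each crossing, we'll take height profiles along both duplexes and assign the one with the greater width at half maximum as passing over.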